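In a 5.5 wt% aqueous solution of atactic poly(N-isopropylacrylamide), or PNIPAM, in a 15 mL cup-and-bob rheometer fixture, the upturn in storage modulus G′ (elastic stiffness) appears at a lower recorded temperature at heating rates of 1–2 °C/min than on slow ramps. Assuming that the sample lags and correcting downward would therefore widen the gap. Results differ between labs, so check the direction and size of any shift in your own setup.

One possible explanation is a temperature-measurement error, such as a sensor warming more slowly than the liquid. Another is that chain associations left from earlier runs bring the upturn forward.

For this system, heat at 0.2 °C/min. The onset levels off at 0.2–0.5 °C/min, although the curve already shifts slightly at 0.5. Slow heating also preserves a dip in the loss modulus G″ (viscous response) that vanishes at 2 °C/min.

The usual expectation holds for this solution's cloud point measured by turbidity, which rises with heating rate and can be extrapolated to zero rate. Equilibrated isothermal measurements and onsets on the slow-rate plateau need no rate correction. Whether the downward shift extends to other concentrations, materials or fixtures isn't established, nor is the effect of cooling rate, so compare rates in those cases too. At 12 wt%, cooling does not retrace the heating curve even at 0.2 °C/min.

Even on a slow ramp, the upturn need not mark gelation. In this PNIPAM at 5–12 wt%, it comes a few degrees or less before gelation, and ahead of clouding. In other materials, confirm that order before calling it a pre-gel onset. Find the gel point where the phase angle δ is independent of frequency in isothermal sweeps, and calculate n = 2δ/π there, with δ in radians. On ramps, use the crossing of G′/cos(nπ/2) and G″/sin(nπ/2). At 12 wt%, this cuts the raw G′/G″ crossover's overestimate from several degrees to about one.

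To choose your heating rate, run one ramp at 0.2 °C/min and another at your intended faster rate, then repeat them to gauge scatter. Workable settings for the 5.5 wt% solution are 5 rad/s and 10% strain. For other samples, choose a strain within their linear range. Use a fresh portion each time so that earlier heating cannot confound the comparison. If a shift appears, a thermocouple in the liquid can show whether a temperature offset explains it.

If the onsets agree within scatter and the features you need remain, keep the faster rate. If they differ in either direction, or features disappear, slow down until the onset stops moving and those features return.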